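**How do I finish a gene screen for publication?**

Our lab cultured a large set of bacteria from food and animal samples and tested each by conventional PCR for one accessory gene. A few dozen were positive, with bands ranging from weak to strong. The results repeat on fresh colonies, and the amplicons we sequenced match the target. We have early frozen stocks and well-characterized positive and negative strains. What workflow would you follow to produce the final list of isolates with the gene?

You still need to show that the gene occurs at roughly one or more copies per genome. Conventional PCR can detect template a thousand to millions of times scarcer than that. Those traces give correct Sanger reads and can outlast five single-colony passages, so your checks cannot exclude them.

1. Prepare DNA from an early purified culture of every positive.
2. Set up replicate qPCRs with equal DNA inputs for your target and a single-copy chromosomal reference. Add a verified carrier, a noncarrier, and an extraction blank.
3. Examine the melting curves. For each assay, fit Cq against log10 template amount and take E = 10^(−1/slope).
4. Compute R = E_target^ΔCq_target / E_reference^ΔCq_reference, where ΔCq means carrier Cq minus isolate Cq. If your positive strain is unverified, use quantified standards to get target copies per reference copy.
5. Plot log R and look for clusters. This is the step that decides your list. R near 1 supports carriage, with some shift possible for plasmids. Report values around 0.001 or less, about ten or more cycles late, as trace. For those in between, test several colonies for a mixed culture or gene loss.
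6. Repeat the qPCR over about five passages. Stable carriers keep their level, while traces wander far below it or disappear.
7. Sequence the genomes of representative and doubtful isolates. Look for the gene in recognizable flanking sequence at chromosomal depth or higher, and search unassembled reads in case a plasmid was missed. Anyone with only a few positives can do this in place of qPCR.

The evidence for these boundaries is narrow, so let your own clusters and genomes test them. I can't predict how many positives you will lose. Also avoid assigning a cause to the traces, because low abundance alone cannot separate extracellular DNA from rare carrier cells or laboratory contamination.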